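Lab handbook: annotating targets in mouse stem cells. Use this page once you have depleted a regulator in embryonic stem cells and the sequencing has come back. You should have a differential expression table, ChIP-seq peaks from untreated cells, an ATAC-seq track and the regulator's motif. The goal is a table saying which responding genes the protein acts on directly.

1. Search all promoters for the motif, continuing just past the start site. ChIP can leave many occupied sites undetected, so searching only under peaks loses real targets.
2. Mark responders with a promoter peak over a motif as likely direct. Discount diffuse gene-body signal, which can reflect heavy transcription.
3. Keep responders with a motif but no peak as "possibly direct, binding unconfirmed." This matters most, because genes labeled indirect rarely get retested. Rank proximal motifs and known pathways first, since short motifs also arise by chance.
4. Consult another high-quality ChIP dataset. It may recover many sites, although both experiments can miss the same one.
5. Compare accessibility and start-site distance at independently mapped sites your ChIP finds and misses. For some mammalian factors, misses lie mainly in closed chromatin, but few factors have been examined and those sites' function is largely untested.
6. Resolve candidates by motif mutation or capture-based UV damage footprinting, which avoid crosslinking and antibodies. Footprinting needs adjacent pyrimidines in the motif and establishes only occupancy.
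7. Write "likely indirect" only when both motif and peak are absent.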